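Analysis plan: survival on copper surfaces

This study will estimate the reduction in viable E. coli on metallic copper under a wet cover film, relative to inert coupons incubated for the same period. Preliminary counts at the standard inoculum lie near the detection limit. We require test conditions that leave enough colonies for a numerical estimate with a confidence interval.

We will raise density to obtain countable survivors, predicted as density × volume × 10^(−R), where R is the log reduction. We will provisionally treat R as constant across 10^5 to 10^9 cfu/mL, because copper-binding calculations overpredict protection on the metal. Contact time and pre-culture matter much more and will be fixed, since liquid growth makes cells less susceptible than agar growth.

Given limited evidence and mixed results across laboratories, we will test three densities concurrently in three independent cultures, regress R on log10 density, and report the slope's confidence interval.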